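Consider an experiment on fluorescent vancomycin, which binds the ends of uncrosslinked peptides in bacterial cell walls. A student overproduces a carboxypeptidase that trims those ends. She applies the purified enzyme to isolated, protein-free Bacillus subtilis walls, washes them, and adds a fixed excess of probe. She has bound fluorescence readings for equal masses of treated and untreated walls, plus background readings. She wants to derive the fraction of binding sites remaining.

At equilibrium, fluorescence is F = B + kTD/(Kd + D), where B is background, k is brightness, T is site abundance and D is free probe.

In living reporter cells, enzyme overproduction can also change the output per complex, so target dependence requires a drug-specific shift in half-maximal dose. Isolated walls have no signaling pathway to disturb. Thus k, D and Kd are shared and cancel:

T(treated)/T(untreated) = (F(treated) − B)/(F(untreated) − B).

Use this ordinary ratio. Target manipulation has given mixed results between labs, so check linearity using known mixtures of both preparations.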